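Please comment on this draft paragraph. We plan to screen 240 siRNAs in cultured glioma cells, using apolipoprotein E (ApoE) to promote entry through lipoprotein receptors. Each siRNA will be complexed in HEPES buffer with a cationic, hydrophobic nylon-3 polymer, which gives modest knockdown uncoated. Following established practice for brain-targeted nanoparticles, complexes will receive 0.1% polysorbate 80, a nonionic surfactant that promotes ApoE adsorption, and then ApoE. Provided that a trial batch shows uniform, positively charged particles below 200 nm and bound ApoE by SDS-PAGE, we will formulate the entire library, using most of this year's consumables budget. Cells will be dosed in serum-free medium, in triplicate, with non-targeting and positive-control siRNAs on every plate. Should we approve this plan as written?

I want to know whether a batch could pass these checks and still silence nothing. Competition from serum proteins seems unlikely, since dosing is serum-free. Plate variation is covered by the controls, although those only report after the money is spent.

What about the amounts? Polysorbate 80 at 0.1% is about 1 mg/mL, or 0.8 mM, and I know its critical micelle concentration is roughly 0.01 to 0.02 mM. The polymer concentration isn't given, but typical polyplex mixtures contain tens of micrograms per millilitre. Surfactant could therefore outweigh polymer by tenfold or more, with most of it in micelles.

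On a solid nanoparticle, that excess leaves a coating. This particle, though, is held together by charge and hydrophobic contacts. The surfactant can bury the polymer's hydrophobic groups, loosen the complex or draw off free chains. From general knowledge of amphiphilic carriers, I expect those same groups to disrupt endosomal membranes and let siRNA into the cytosol. Escape is usually only a few percent at best, and this polymer starts with modest knockdown. If ApoE tripled uptake while surfactant cut escape tenfold, delivery would fall to about a third.

Would dilution into medium rescue it? A tenfold dilution still leaves the surfactant above its micelle threshold, so I can't count on that. Would the trial batch reveal it? Sizing should catch wholesale disintegration, but a small, positive particle carrying ApoE could still be trapped in endosomes. This is a risk rather than an established failure, yet none of the release criteria tests it.

The surfactant may also be unnecessary, because ApoE could well adsorb directly to a cationic, hydrophobic surface. One plate would settle the choice, comparing uncoated, ApoE-only, polysorbate-only and fully coated complexes, using the existing positive and non-targeting siRNAs under screening conditions.

I'm confident that I shouldn't approve this as written. I would run that knockdown comparison first and commit the library only to a formulation that silences well enough to screen, with ApoE alone as my tentative favourite.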